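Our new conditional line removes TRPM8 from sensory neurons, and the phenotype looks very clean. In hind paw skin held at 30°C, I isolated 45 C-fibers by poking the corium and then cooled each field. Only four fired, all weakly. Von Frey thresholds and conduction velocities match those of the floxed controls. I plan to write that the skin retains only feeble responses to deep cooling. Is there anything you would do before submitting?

I would search for cold responses directly, in mutants and controls. A class missing from 45 units could still represent 3/45, or about 7%, of fibers. Strong responders can have ordinary von Frey thresholds and conduction velocities, so your matching values do not exclude them.

Warm the bath to 33–35°C with fast flow, because 30°C can mask fibers that activate with slight cooling. Use filaments with C-fiber activity and one to five mechanical fields, with enough gain for small spikes. Glide a 1 cm³ ice cube just above the corium without contact. Wherever firing starts briskly and stops after withdrawal, place a ring, verify one unit, rewarm, and cool to about 7°C over 60 seconds. Then check its mechanosensitivity.

Screen at least 100 mutant filaments, with comparable effort in controls, and report positives over all filaments tested. Estimate the percentage of responsive units only from poking, repeated at the warmer baseline. Plot spike counts, peak rates and thresholds separately for the two searches before deciding whether "only feeble" holds.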